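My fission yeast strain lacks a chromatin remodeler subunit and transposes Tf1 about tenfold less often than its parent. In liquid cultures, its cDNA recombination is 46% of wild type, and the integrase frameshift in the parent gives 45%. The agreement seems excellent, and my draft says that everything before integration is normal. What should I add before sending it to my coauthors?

Add catalytically dead integrase controls, and hold that sentence. Your frameshift removes a protein that supports recombination even when inactive, whereas your deletion strain still encodes it.

Make several active-site substitutions, verify normal protein and no integration, and run them beside the deletion. Divide its relative recombination by their mean. Expect that mean near 0.67, which would give 0.46/0.67, roughly a third below what an integration-only block predicts. The tenfold transposition drop leaves room for an integration defect as well, but you cannot claim that the earlier steps are normal.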